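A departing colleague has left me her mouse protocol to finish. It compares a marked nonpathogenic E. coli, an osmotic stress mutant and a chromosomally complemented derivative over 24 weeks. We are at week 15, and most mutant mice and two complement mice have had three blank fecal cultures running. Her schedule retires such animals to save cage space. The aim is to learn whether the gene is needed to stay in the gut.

The first thing I must change is that retirement rule. It removes exactly the animals whose colonization is unknown. Shedding can be undetectable for a couple of months or more while bacteria remain inside, so I could overstate the defect and undersell the complement.

Everyone stays until week 24, welfare permitting. That day I will collect feces, then dissect out the proximal small intestine, ileum, cecum and colon. Pooling would obscure a regional defect, so each segment's contents get their own weighing, homogenate, dilution series and selective plates.

To get CFU/g, I multiply colonies by dilution factor and suspension volume, then divide by the product of plated volume and sample mass. One colony sets the limit. I will compare loads and carrier fractions at each site, treating internal rescue separately from shedding duration.

I should not assume hidden carriers exist, since that expectation rests on a single strain background. I will check each mouse against its last fecal sample and identify discordant colonies. For any animal already discarded, I can report shedding duration, but final carriage stays undetermined.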